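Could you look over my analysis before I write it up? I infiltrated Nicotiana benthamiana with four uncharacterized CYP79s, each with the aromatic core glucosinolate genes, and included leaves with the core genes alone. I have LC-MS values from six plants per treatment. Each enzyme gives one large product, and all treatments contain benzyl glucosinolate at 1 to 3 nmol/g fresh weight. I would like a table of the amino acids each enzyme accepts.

Your large products are secure, but phenylalanine needs another control. The leaf's own benzyl glucosinolate can disappear when an active CYP79 is present, so subtracting the core-only value could erase real activity, however many plants you use.

1. Repeat with both core-only leaves and CYP79D2, which uses valine and isoleucine. Match downstream genes and strain doses.
2. Tabulate every product unsubtracted, beside both controls and the detection limits. If CYP79D2 lowers benzyl glucosinolate, the background is not fixed.
3. With candidate mean M and core-only mean B, attribute between max(0, M − B) and M to the enzyme, before sampling error and assuming it does not raise host production.
4. Count a significant excess over B as support. Mark a tie as unresolved, and test oxime formation in microsomes given only phenylalanine.
5. Repeat with the aliphatic core genes before ranking or excluding substrates, because the profile depends on the partner pathway.

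Do not subtract the CYP79D2 value either. Evidence for suppression is thin, and weaker enzymes may suppress less.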